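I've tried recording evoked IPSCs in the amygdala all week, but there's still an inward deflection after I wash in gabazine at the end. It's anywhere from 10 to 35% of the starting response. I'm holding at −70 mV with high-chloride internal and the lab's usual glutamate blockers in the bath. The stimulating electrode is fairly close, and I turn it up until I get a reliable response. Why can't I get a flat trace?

My best bet is that your close electrode and strong stimulus are directly exciting the recorded cell, or producing an artifact whose tail overlaps the IPSC. Gabazine blocks neither. Next likeliest is incomplete block of glutamate or GABA-A receptors, since both currents are inward under your conditions.

Start with the traces you have. A direct response or artifact begins within about a millisecond, with no jitter or failures, whereas a synaptic current usually starts after 2 to 5 ms and fluctuates. On your next cell, add 100 to 200 µM cadmium after gabazine, or use calcium-free ACSF. Anything that survives is almost certainly nonsynaptic. Follow with 1 µM TTX, which removes spike-driven responses and leaves the artifact.

If it's nonsynaptic, move the electrode 100 to 200 µm away, use 0.1 ms pulses, and reposition it rather than turning up the current. Aim for 30 to 50% of the maximal IPSC. A fine bipolar or theta glass electrode confines the stimulus, and 2 to 5 mM QX-314 in the internal stops unclamped spikes. Reversing stimulus polarity is another handy check, as the artifact should flip.

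If it's synaptic, check what the usual blockers actually contain, and try fresh 10 to 20 µM NBQX plus 50 µM D-AP5. Kynurenic acid or low CNQX can let strong inputs through. Give 10 µM gabazine a full ten minutes, and if the residual has the original IPSC's shape, add 100 µM picrotoxin. For a synaptic current that survives all this, try 1 µM strychnine for glycine receptors, then 10 µM mecamylamine for nicotinic receptors.

You don't need a perfectly flat trace. A small, stable, nonsynaptic residual can be removed by subtracting the averaged gabazine trace, which may rescue this week's cells if stimulus strength and access resistance stayed constant. I'd repeat those near 35%, though, because that much contamination can distort amplitudes, kinetics and paired-pulse ratios.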